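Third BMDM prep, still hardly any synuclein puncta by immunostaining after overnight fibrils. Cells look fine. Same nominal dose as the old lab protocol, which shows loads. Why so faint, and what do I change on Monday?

My best bet is that the fibrils are too large or clumped, so the same nominal dose delivers little that the cells take up. On Monday, thaw a fresh aliquot at room temperature and sonicate just before dosing, in pulses without heating, aiming for roughly 50 to 100 nm. Before sonicating, spin a sample hard and compare pellet and supernatant on a gel. Mostly soluble protein means you need a new batch.

Next, BMDMs may be digesting the material overnight. Compare two hours with overnight, using your usual dose and three times that. Bright early puncta that disappear indicate clearance, so fix earlier. Adding 100 nM bafilomycin during a four-hour chase would help confirm it.

The stain could also be missing them. Use a total synuclein antibody that recognises your fibril species, since pS129 antibodies won't detect unphosphorylated recombinant fibrils and C-terminal epitopes can be clipped in lysosomes. Fix in 4% PFA for 15 minutes and permeabilise with 0.1% Triton for ten. Stain fibrils on a coated, cell-free coverslip alongside, because a blank there points to detection.

If it is still faint, use directly labelled fibrils to separate uptake from staining. Check how the old protocol washed the cells, too, as some of its abundant signal may have been stuck to the surface.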